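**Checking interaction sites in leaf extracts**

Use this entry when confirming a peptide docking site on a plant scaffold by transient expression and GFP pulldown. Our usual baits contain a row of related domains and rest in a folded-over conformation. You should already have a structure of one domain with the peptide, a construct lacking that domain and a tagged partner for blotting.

1. **Locate the deletion relative to the scaffold's self-contacts.** If it borders them in a mostly closed protein with other plausible sites, expect more partner than with wild-type. Newly uncovered sites can outweigh the missing one, even with a destabilising point mutation. Precedent is sparse, and a unique site should still give a loss.
2. **Change the peptide's buried hydrophobic residues to alanine.** This should remove binding at all sites, including any gained binding.
3. **Screen single domains in AlphaFold Multimer.** Low interchain predicted aligned error and five agreeing models identify candidates, provided positive and negative controls separate.
4. **Test known, candidate and predicted negative domains as short fragments.** These escape masking, so extra positives reveal additional sites. Omit dimerisation regions, which can recruit native scaffold.
5. **Repeat full-length pulldowns at least three times, normalised to captured bait.** Include GFP alone, because a masked wild-type may be too faint for reliable ratios.
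6. **Try an independent activating mutation with and without the deletion.** A stronger band alone does not prove opening.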